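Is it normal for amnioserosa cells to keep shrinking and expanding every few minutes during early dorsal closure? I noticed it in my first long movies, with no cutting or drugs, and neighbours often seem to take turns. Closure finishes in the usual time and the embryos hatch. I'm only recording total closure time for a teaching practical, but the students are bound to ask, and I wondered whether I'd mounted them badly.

Yes, that's normal. Amnioserosa cells pulse during early dorsal closure, typically every two to five minutes, and neighbours often contract out of phase. With closure finishing on time and the embryos hatching, there's no reason to change your mounting.

You can tell the students that networks of actin and myosin repeatedly assemble and disassemble across each cell's apical surface. Each burst squeezes that surface and stretches the attached neighbours, which helps explain why they seem to take turns. Over time the cells recover less of their area, so the tissue shrinks. The pulses become smaller as closure proceeds, while the surrounding actin cable and zipping at the two ends help bring the epidermis together.

For the practical, carry on recording total closure time, using the same start and end criteria and a steady temperature. If you'd like to show the pulsing, a ten-minute movie with frames every 10 to 20 seconds works well. Students can outline two neighbouring cells in Fiji and plot their areas over time.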